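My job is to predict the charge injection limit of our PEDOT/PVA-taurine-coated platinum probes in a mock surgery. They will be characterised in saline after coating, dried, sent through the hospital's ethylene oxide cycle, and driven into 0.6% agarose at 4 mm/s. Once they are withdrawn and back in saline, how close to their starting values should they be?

Those starting values belong to an earlier stage of manufacture than the probes I'll insert. When a reference predates a treatment, whatever that treatment does is folded into the final comparison.

Here drying and sterilisation both fall inside the gap. The evidence, though sparse, says that together they lower this coating's limit, while agarose insertion changes it little. So I predict a drop of unknown size, which we could easily misreport as insertion damage. Steady charge storage capacity wouldn't clear the processing, since it can initially hold while the limit falls.

I need to measure the limit directly on sterilised probes before they touch the gel. I'll aerate and fully rehydrate them, then repeat the original pulse test at the same phase width, raising the current until polarisation reaches −0.6 V against Ag/AgCl. That is the pre-implant baseline, and the value I expect the withdrawn probes to stay near.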